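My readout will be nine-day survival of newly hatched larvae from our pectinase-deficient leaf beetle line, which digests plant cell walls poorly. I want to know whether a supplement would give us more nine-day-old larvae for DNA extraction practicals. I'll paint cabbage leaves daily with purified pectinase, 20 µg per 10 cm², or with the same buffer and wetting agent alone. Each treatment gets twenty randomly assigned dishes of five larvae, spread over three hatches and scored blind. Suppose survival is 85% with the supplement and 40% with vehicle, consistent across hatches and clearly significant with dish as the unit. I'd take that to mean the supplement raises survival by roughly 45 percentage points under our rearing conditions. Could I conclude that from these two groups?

The readout is a count of living larvae on day nine, which is also the product wanted for the practicals. Random assignment, blind scoring and agreement across hatches make allocation bias, observer bias and one lucky batch poor explanations, while analysis by dish handles the shared fate of dish-mates. With 100 larvae per treatment, the 95% interval would be roughly 12 points either way, and somewhat wider if deaths cluster.

The preparation might help by some route other than pectin digestion, such as encouraging feeding. Inactive enzyme or a normal beetle line would bear on that, but the claim names no mechanism, and the extra larvae would be equally useful.

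The more relevant concern is the absence of unpainted leaves. If the buffer or wetting agent were harmful, 40% would understate ordinary survival. However, the supplemented larvae receive the same vehicle and 85% survive, so a vehicle acting independently could kill only about 15% at most. Survival without it would then be no more than about 47%, leaving most of the benefit intact. To erase the gain, the vehicle would have to kill about half of otherwise viable larvae, and the enzyme would have to cancel that harm almost entirely. That is a strained alternative when the line is known to digest poorly and the supplement supplies what it lacks, and it would still leave the measured comparison valid.

Could the enzyme merely postpone death, or sustain smaller larvae? Either might matter for maintaining a colony, but these animals are harvested on day nine, and the claim concerns their number.

The two groups are sufficient, and the experiment should go ahead as planned. That result would support concluding that the supplement raises nine-day survival by roughly 45 percentage points over vehicle under your rearing conditions.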